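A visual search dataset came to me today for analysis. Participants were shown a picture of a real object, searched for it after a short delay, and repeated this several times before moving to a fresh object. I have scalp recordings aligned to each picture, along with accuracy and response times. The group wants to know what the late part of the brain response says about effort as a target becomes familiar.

What would a voltage increase mean here? Either a positivity grew or a negativity faded. Scoring a late positive component (LPC) by habit assumes the former, yet photographed objects tend to produce a negative slow wave that fades with practice. I could get the effort conclusion backwards, or miss the effect by looking only parietally.

I need polarity and scalp distribution before a name. After referencing to averaged mastoids and baselining to the 200 ms before the cue, I'll average all repetitions together and inspect Fz, Cz, Pz and the 475–700 ms map. Sign depends on the reference, so location matters too. Sustained, negative and frontocentral suggests the slow wave, whereas positive and centroparietal suggests an LPC.

My measure will be signed mean Cz voltage over that interval, per person and repetition, without peak picking or rectifying. If later presentations sit above the first, the negativity has diminished.

I'll measure the N2 at 200–250 ms and N400 at 350–450 ms separately. The slow-wave label is tentative, and if its map and repetition pattern match the N400's, I may be seeing lingering familiarity.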